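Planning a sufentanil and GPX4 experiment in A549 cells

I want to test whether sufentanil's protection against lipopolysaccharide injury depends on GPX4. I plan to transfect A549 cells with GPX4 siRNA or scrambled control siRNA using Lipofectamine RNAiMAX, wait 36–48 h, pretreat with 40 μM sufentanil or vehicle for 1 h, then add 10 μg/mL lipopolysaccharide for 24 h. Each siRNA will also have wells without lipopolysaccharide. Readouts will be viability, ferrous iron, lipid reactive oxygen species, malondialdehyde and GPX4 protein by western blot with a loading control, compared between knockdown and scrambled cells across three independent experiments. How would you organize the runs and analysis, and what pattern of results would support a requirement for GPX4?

Transfection lipid and control RNA can shift GPX4 levels or ferroptosis sensitivity, but both arms share that exposure. It would mislead only if it erased the injury or protection in scrambled cells, which an untransfected comparison can check. Sufentanil usually brings citrate, an iron ligand, although 40 μM should matter little in serum-containing medium. A concentrated stock and matched vehicle cover this. Knockdown alone could leave too few cells to rescue, but A549 cells have strong NRF2-driven defenses, and the wells without lipopolysaccharide will reveal any collapse.

The design is therefore sound. Each run should contain all eight combinations of siRNA, drug and lipopolysaccharide, with knockdown confirmed at treatment and harvest. Technical wells are averaged, iron and malondialdehyde are normalized to cell number or protein, and the factorial model includes run as a block. The key contrast, with its confidence interval, is sufentanil's effect on lipopolysaccharide injury in scrambled cells minus that in knockdown cells.

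A requirement is supported if sufentanil preserves viability and GPX4 and lowers lipid reactive oxygen species and malondialdehyde in scrambled cells, while protection shrinks or disappears after knockdown. Iron may still fall because it lies upstream. Worse injury with undiminished rescue would argue against a requirement.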